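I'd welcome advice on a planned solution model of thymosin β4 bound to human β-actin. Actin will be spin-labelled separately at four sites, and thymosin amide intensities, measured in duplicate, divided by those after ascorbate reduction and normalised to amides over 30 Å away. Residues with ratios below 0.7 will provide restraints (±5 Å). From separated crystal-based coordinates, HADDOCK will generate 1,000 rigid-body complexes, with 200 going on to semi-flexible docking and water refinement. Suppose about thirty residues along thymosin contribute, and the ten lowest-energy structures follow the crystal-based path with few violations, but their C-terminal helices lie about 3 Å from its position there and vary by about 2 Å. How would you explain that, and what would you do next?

The telling detail is that the 3 Å offset is smaller than your ±5 Å restraint bounds and close to the ensemble's 2 Å spread. The nitroxide also moves by several ångströms on its linker, so these data can locate the helix on actin without distinguishing positions that close together.

Could the 0.7 cutoff have determined the result? It would matter if a few borderline restraints were holding the helix in place. Here, about thirty residues along the chain contribute, with four label sites, and neighbouring amides in a helix give overlapping information. The sixth-power dependence also means that moving the threshold to 0.6 or 0.8 changes the limiting distance by only roughly 1–2 Å. That would add or remove some long, loose restraints while retaining the strong ones. It might adjust the spread slightly, but is very unlikely to change the binding path.

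I'd read your result as agreement with the crystal-based arrangement at the method's resolution. Label flexibility, broad bounds and the docking energy function readily explain the offset. The 2 Å spread describes convergence of the calculation and does not measure motion in solution.

Next, back-calculate the label-to-amide distances for the crystal-based complex, which I'd expect to satisfy the restraints about as well. Then report the ensemble, its violations and its spread, concluding that thymosin follows the same path in solution, with no resolved displacement of its C-terminal helix.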